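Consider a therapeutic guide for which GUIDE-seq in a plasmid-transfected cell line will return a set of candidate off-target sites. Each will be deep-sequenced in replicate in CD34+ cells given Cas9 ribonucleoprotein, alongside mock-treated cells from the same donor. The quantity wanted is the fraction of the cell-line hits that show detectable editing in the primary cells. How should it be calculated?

Let G be the set of hits and E the set of off-target sites detectably edited in CD34+ cells. Sequencing G reveals only their overlap, G ∩ E. That overlap can be empty while E is not, which is why claiming specificity requires sequencing predicted sites too. Here, however, the requested fraction is f = |G ∩ E| / |G|. A site outside G enters neither numerator nor denominator, so adding predictions cannot change f. Sequence the hits as planned, count those reproducibly above mock, and divide by the total number of hits.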